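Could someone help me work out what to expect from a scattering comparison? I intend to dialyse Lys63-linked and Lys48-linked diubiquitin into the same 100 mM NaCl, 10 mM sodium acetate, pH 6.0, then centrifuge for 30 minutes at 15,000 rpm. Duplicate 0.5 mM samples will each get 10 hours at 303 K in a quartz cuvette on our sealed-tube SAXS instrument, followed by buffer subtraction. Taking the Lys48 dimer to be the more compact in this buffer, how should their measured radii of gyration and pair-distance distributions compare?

I'd start with the sizes. Each dimer is about 17 kDa, so 0.5 mM is roughly 8.5 mg/mL, enough for a useful laboratory scattering curve. Their masses are the same, so differences should mainly reflect how the two domains are arranged.

Ten hours of irradiation makes me wonder about aggregation. Assuming roughly 10⁷–10⁸ photons per second at 8 keV, I estimate a few tens to a few hundred grays averaged over 10 µL. That generates roughly 10–100 µM hydroxyl radicals in total, against 500 µM protein, and only a fraction of those reactions would cross-link molecules. Ubiquitin also has no cysteines and is very stable at 303 K and pH 6. Erasing a difference of several ångströms would require something like ten percent of the Lys48 sample to dimerise, or a smaller amount to form large aggregates, while sparing Lys63. I think that unlikely, and comparing early and late frames would reveal it.

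I also wonder about interactions at this concentration. The protein occupies under 1% of the volume, carries little net charge and is screened by 100 mM salt, so repulsion should be small. Weak ubiquitin self-association could raise the apparent sizes somewhat. However, the compact Lys48 dimer tends to bury its hydrophobic patches, so association is unlikely to enlarge it preferentially and reverse the order. A dilution would help refine the absolute values.

I therefore expect the Lys48 dimer to have the smaller radius of gyration, roughly 16–18 Å against 19–22 Å for Lys63. Its pair-distance distribution should be concentrated at shorter distances and reach zero sooner. The Lys63 distribution should have a stronger interdomain shoulder around 30–40 Å and a longer tail, giving a larger maximum dimension. Both curves will be averages over interconverting conformations.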